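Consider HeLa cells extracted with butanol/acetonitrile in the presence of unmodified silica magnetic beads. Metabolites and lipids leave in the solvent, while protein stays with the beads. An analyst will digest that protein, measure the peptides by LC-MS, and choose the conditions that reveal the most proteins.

Solvent aggregates the protein, and only peptides released from those aggregates are measured. The fully cleaved fraction equals fully cleaved peptides divided by identified peptides. Unreleased protein enters neither term, so overnight room-temperature trypsin can score best while identifying the fewest proteins.

Therefore, choose by identifications. Shake the beads in rapid digestion buffer with heat-stable rapid trypsin, at 1:10 enzyme:protein, for 40 minutes at 60 °C, expecting roughly a quarter more proteins. Improved access is an unproven explanation and evidence is limited, so verify with four equal-input replicates per condition.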